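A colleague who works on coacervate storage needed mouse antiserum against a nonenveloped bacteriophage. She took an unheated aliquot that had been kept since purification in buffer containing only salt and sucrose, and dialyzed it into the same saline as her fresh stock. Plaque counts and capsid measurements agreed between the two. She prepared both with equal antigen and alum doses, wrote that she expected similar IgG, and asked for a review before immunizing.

The usual approach is to expect similar IgG from matched doses, which can mislead when virus comes out of poly(lysine)/poly(glutamate) coacervates. Carried-over polypeptides may then mask epitopes or compete for alum despite full infectivity. Her aliquot, however, never met those polymers, and dialysis put both stocks in the same vehicle. Her expectation is reasonable, and polypeptide controls would add nothing. She should immunize as planned, titrate the sera against native phage, and report the ratio of geometric mean titers with its confidence interval.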